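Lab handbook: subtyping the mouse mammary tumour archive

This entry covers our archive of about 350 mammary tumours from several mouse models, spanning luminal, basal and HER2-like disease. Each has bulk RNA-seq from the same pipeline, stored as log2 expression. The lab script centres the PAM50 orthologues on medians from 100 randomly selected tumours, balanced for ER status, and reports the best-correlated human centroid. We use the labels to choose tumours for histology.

The random selection matters, because tumours almost tied between centroids change label with each draw. Enlarging it does not remove this.

1. Run the script to obtain starting groups.
2. Calculate per-group gene means over the entire archive, so every tumour contributes.
3. Average these means equally, so abundant groups cannot dominate. Skip Normal-like if rare.
4. Subtract the result from the uncentred log2 data and reclassify, since this reference depends much less on the draw.
5. Compare labels across ten complete reruns, because the gain is unproven in mice.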